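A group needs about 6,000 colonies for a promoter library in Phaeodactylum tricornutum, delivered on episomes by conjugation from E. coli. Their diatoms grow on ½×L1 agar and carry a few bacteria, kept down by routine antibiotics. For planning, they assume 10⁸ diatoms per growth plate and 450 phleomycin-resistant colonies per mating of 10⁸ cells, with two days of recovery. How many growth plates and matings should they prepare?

Each colony traces back to a diatom that was harvested and then acquired an episome. With P growth plates, H cells per plate and f colonies per cell mated, the total is C = P × H × f.

Simply scaling up treats H and f as fixed, but both depend on the growth medium. Adding 5% LB before conjugation roughly doubles each, so a growth plate supplies about four times as many colonies. This holds with a low bacterial load, so these residents are no reason to omit LB.

Recovery also changes f. One day gives about a third as many colonies as two, but suits libraries because the extra colonies may include siblings.

With plain agar, the group therefore needs 6,000 ÷ (450 ÷ 3) = 40 matings and 40 growth plates. With LB, doubling f cuts this to **20 matings**, and doubling H supplies those from **10 growth plates**.

1. Autoclave 10 g agar in 450 mL water. At 50°C, add 500 mL sterile L1 and 50 mL LB.
2. Grow diatoms on this for four days at 18°C under lights. Check microscopically for bacterial overgrowth and resuspend at 5 × 10⁸ cells/mL.
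3. For every three matings, grow 50 mL donor to OD600 0.8–1.0 and resuspend in 600 µL SOC.
4. Mix 200 µL of each suspension, spread on the same agar, and incubate for 90 minutes at 30°C in darkness.
5. Recover for one day under growth conditions, then select for 7–10 days on ½×L1 agar with 20 µg/mL phleomycin. Include a no-donor control and a vector lacking the maintenance region.
6. Passage sample colonies, confirm donor absence on LB at 37°C, and verify episomes by transforming extracted DNA into E. coli.

The doublings rest on limited evidence, so pilot both media at matched diatom density before fixing the order.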